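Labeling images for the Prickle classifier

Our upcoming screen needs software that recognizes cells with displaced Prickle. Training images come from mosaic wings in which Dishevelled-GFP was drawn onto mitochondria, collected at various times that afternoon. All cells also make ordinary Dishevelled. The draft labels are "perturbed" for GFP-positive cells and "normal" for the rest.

Labeling by GFP would corrupt both classes: targeted cells may have regained membrane Prickle, while untargeted ones may have lost it.

1. Take positive examples from wings fixed straight after induction. Release can occur despite ordinary Dishevelled, yet subside within an hour.
2. Plot cytoplasmic Prickle against cell row on each side of the clone. Take negatives only where it settles to baseline, because release spreads distally.
3. Keep later wings and null clones in separate classes, since junctional Prickle there does not establish normality.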